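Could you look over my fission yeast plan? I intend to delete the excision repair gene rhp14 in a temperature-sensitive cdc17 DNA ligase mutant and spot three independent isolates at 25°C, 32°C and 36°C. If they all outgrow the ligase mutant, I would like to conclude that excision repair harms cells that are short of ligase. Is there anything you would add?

Add a ligase blot. In budding yeast, cdc9-1 rad14Δ appears rescued but retains its ligase, even in independently built strains. Whether fission yeast does likewise is unsettled, so check.

Confirm growth with fresh tetrads. Shift mid-log wild type, single mutant and your scored isolates from 25°C to the restrictive and rescue temperatures, separately, for three hours. Immunoblot with a loading control. If the doubles have extra ligase, report rescue associated with restored protein. Propose a pathway role only if ligase stays depleted, deleting rad13 (the RAD2 counterpart) also rescues, and restoring rhp14 reverses the rescue.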